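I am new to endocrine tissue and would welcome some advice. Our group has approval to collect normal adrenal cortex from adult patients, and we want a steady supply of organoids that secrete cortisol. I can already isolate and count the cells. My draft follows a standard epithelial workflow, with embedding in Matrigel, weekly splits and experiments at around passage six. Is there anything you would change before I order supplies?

Switch to matrix-free suspension, and bring your experiments forward to passage three at the latest. These cells build organoids by clustering. In Matrigel they grow adherently, and splitting loses most of them. Even floating cultures expand little beyond the third passage.

Order low-adhesion 24-well plates and put around 30,000 cells in each well. For medium, combine advanced DMEM/F-12, B27, GlutaMAX, HEPES and antimicrobials with 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Each millilitre also needs 200 ng WNT3A, 500 ng R-spondin1, 50 ng each of EGF and FGF2, 25 ng FGF7 and 100 ng FGF10.

Exchange it every third day, keeping the clusters, which should appear within a week. Time your splits from each donor's ratio of recovered to seeded cells. Confirm NR5A1 and CYP11B1 staining and a cortisol rise after ACTH.

A steady supply will require more starting wells and new donors. Experience with this approach is still limited, so check any alternative matrix on leftover cells by counting recovery after passage.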